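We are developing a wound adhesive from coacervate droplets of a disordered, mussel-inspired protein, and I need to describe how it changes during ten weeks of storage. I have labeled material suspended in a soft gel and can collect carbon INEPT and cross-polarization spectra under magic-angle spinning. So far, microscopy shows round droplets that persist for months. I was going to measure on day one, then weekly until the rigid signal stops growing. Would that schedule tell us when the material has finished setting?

Keep measuring for all ten weeks, and start earlier. A steady cross-polarization (CP) signal tells you only that the detectable rigid component has stopped changing. Droplets can form a solid shell while the interior stays liquid, and their INEPT signal can keep growing and sharpening, probably because that interior protein tumbles faster.

Begin by drawing two expected curves. CP may climb and flatten, whereas INEPT may sag a little and then climb for weeks. Avoid any fit that forces it downward.

Take the first pair of spectra as soon as the rotor is packed, and repeat every few hours for two days. Even that first pair may contain solid. Calculate a separate initial slope for each signal, since protein moving at intermediate rates may escape both measurements.

Then move to weekly sessions with identical settings, treating differences of about 10% as within session uncertainty. Record areas, linewidths and any newly resolved J multiplets.

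At those sessions, also measure the transverse relaxation times T2H and T2C. Divide INEPT area by exp(−tH/T2H − tC/T2C), using your total proton and carbon transfer delays for tH and tC. The result is roughly proportional to the amount of mobile protein. If a gain vanishes after this division, slower relaxation accounts for it, and you have no grounds to say that the adhesive has redissolved.

Store spare aliquots alongside the rotor. Throughout storage, inspect their droplets and run supernatant gels, looking for fragments or increasing intact protein, because cleavage and dissolution can also narrow lines.

If the product will be stored as a bulk coacervate, measure that form too. It may build solid more slowly and show a weaker late rise.

Laboratories have had mixed results, and your protein may behave differently. Let your own curves decide, and call the material spectroscopically stable only when both signals and the linewidths have settled.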